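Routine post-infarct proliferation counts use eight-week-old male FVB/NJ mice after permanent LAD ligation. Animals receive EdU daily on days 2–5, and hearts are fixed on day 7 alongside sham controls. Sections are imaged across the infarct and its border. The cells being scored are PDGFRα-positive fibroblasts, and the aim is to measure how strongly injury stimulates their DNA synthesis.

1. Check which cells are being scored. First-week labeling misleads when the target is cardiomyocytes, whose DNA synthesis peaks around days 12–15 in this model. Here the target is fibroblasts, which proliferate most strongly during the first week.
2. Keep the injections on days 2–5 and the harvest on day 7, because that schedule covers their response.
3. Calculate 100 × EdU-positive fibroblasts / all fibroblasts in each zone, since activity varies with location.
4. Compare with shams using one value per mouse per zone, because sections from one heart are not independent.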